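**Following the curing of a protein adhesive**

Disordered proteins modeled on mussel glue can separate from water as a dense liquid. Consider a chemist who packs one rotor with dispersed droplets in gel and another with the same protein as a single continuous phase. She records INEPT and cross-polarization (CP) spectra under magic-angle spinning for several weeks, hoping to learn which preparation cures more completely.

The two preparations differ greatly in surface area, which matters if solid forms as a shell around a liquid interior. The enclosed protein can give stronger, sharper INEPT lines as weeks pass, probably because it tumbles faster. Droplets may show both quicker CP growth and a larger INEPT rise than bulk material, although the gel could also contribute. Judging cure by INEPT loss could therefore reverse the ranking.

Each rotor needs two independent curves. Collect both spectra from packing onward, frequently during the first two days, since rigid material can emerge within hours. Follow solid formation by CP, and keep observing after it flattens, when INEPT may still be gaining. For gains beyond about 10%, measure the proton and carbon transverse relaxation times. Dividing the area by exp(−tH/T2H − tC/T2C), with tH and tC the total transfer delays, estimates the relative amount of mobile protein.

This behavior is not found consistently across laboratories, and an adhesive may set throughout. Test for it in each material, using supernatant gels and microscopy to exclude breakdown or dissolution.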